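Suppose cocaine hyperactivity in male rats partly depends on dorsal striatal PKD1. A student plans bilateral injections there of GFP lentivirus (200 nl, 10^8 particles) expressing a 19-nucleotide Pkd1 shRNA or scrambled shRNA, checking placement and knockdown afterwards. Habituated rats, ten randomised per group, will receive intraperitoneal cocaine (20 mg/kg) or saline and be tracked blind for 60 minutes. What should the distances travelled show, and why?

Lentivirus integrates into cells near the injection site and continuously expresses the shRNA, which directs destruction of Pkd1 mRNA. Over roughly two to three weeks, PKD1 protein falls in that part of the striatum. Cocaine still blocks dopamine uptake, but the PKD1-dependent part of the response is weakened.

An shRNA can also silence unintended genes or stress neurons in ways that a scrambled sequence does not. To overturn the prediction, however, this would have to boost the cocaine response enough to cancel the loss of PKD1, or damage enough tissue to impair movement generally. Neither is likely with such a small injection, and the saline groups would help reveal a general impairment.

Both saline groups should therefore travel short, similar distances. Cocaine should increase distance severalfold in scrambled controls, peaking within roughly 10–30 minutes. Rats with confirmed placement and knockdown should show a smaller increase, giving a virus-by-drug interaction. Their activity should remain above saline levels because knockdown is local and incomplete, and only part of the response requires PKD1.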